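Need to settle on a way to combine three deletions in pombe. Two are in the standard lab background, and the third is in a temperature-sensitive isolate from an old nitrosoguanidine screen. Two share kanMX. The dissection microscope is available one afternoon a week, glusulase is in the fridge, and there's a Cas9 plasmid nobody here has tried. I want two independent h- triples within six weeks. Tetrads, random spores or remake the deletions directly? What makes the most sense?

I'd cross the two clean strains by tetrad dissection, then remake the third deletion in the double. The nitrosoguanidine isolate probably carries many other mutations, and one cross removes only about half of the unlinked ones. I'm assuming you don't need its temperature-sensitive allele.

- In week one, order primers and cross the clean strains on SPA or ME at 25°C for two to three days, timed for your microscope slot. Meanwhile, make a natMX or hphMX cassette, whichever marker is unused. Flanks of 300 to 500 bp target more reliably than 80-mers.
- In week two, dissect about 20 tetrads on YES. If both parents carry kanMX, look for tetrads with two resistant and two sensitive colonies, since both resistant ones are doubles. Expect about one such tetrad in six for unlinked genes.
- In week three, confirm the deletions and mating type by PCR, and freeze two h- doubles from different tetrads.
- In week four, transform each separately by lithium acetate with at least 1 µg of cassette, recovering overnight on YES before replica plating to selection.
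- In weeks five and six, restreak about a dozen transformants from each, and check both junctions and loss of the coding sequence. Keep one from each double as your independent triples.

Transform wild type alongside. If it gives correct deletions and the doubles don't, suspect synthetic lethality and use that new single in a cross to test it by tetrads. If even wild type fails, the deletion may need a suppressor from the old isolate.

Random spores are a good fallback if you miss the microscope or the genes are linked. Digest overnight in about 0.5% glusulase, check that vegetative cells are dead, and screen around 48 resistant colonies by PCR, or more if linked. If both clean strains are h-, first cross one to an h+ wild type while making the third deletion in the other. I'd skip Cas9, since troubleshooting it could use up your six weeks.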